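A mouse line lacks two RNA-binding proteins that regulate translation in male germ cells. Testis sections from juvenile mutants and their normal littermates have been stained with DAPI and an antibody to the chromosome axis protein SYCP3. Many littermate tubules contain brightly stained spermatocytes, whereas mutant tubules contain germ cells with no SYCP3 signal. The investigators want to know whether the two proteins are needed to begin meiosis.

The scoring rule follows from what must happen for a cell to stain. It must enter meiosis, contain detectable SYCP3, and be reached by a working antibody. Ignoring background, we can write:

Stained fraction = E × M × D.

Here E is the fraction that entered, M is the fraction of those carrying the marker, and D is the chance of detecting it when present.

Reading the stained fraction as E assumes that M and D are near one. However, deleting RNA regulators can remove a marker while leaving the transition intact. A blank section fits M = 0 just as well as E = 0. Separating them requires evidence of entry that does not depend on SYCP3, which gives this procedure.

1. Stain mutant and littermate sections for an independent meiotic marker, such as DMC1 foci. This matters most, because repeating the SYCP3 stain leaves M unknown.
2. In the same or adjacent sections, look for loss of a spermatogonial marker such as DMRT1 from germ cells, and for the threadlike chromatin of early prophase.
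3. Check D by confirming each antibody in littermates and staining a germ cell antigen such as DDX4 in mutants. These controls say nothing about M.
4. Score entry where groups of germ cells lose the earlier marker, acquire prophase morphology and show DMC1 foci, even without SYCP3. Do not demand pachytene cells or sperm, since cells may enter and then fail.
5. Score no entry where the earlier state persists and both meiotic morphology and markers are absent. If readouts conflict, try another marker before deciding.
6. Report the positive fraction of tubules per animal and the markers used.

The precedent is narrow: in one C. elegans gld-1 gls-1 allele combination, meiosis begins without detectable HIM-3, another axis protein. Whether these mice behave similarly must be tested as above, and a positive result establishes entry alone.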